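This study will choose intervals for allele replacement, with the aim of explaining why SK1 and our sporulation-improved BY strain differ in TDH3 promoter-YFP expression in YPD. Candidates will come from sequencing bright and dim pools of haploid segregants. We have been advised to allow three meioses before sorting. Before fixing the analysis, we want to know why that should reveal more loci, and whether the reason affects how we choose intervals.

**Rationale.** In this system, three meioses yield considerably more loci than one, and two further sorts do not compensate. Selection acts on the summed effect of linked alleles, and each meiosis shortens the stretches inherited together. How this adds loci is unsettled. Neighboring alleles with opposite effects may cancel until they are separated, or broad peaks in regions already detected may simply split. The design is the same either way, and in neither case can one peak be taken to mean one replacement target.

**Populations.** We will intermate without trait selection to the third meiosis. Because laboratories differ in the results they obtain, we will also retain first-meiosis segregants and sort both populations identically, taking 100,000 cells per 5% tail of size-corrected fluorescence.

**Peak calling.** Peaks will be called from bright-minus-dim allele frequencies at a common false discovery rate, estimated from a random sort.

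**Decision.** We expect the third-meiosis map to have clearly more peaks. Without that gain, further effort will go to replicates. With it, we will retain the extra cycles and draw replacement intervals from the third-meiosis map.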